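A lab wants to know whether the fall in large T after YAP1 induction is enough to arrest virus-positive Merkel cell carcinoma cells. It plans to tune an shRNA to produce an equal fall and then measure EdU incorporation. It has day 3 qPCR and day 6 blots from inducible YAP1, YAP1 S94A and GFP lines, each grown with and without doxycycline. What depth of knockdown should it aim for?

The target follows from what contributes to each measurement.

1. Let a line's uninduced T antigen level be b. Induction multiplies this by a shared factor d, covering doxycycline and expression burden, and by a factor specific to the protein. Call that factor w for wild-type, m for S94A and 1 for GFP.
2. Dividing induced by uninduced cancels each line's own b, leaving dw, dm and d. Call the log2 of each ratio L.
3. Subtracting GFP cancels d. Thus W = L(wild-type) − L(GFP) = log2(w), and M = L(S94A) − L(GFP) = log2(m).
4. Comparing wild-type with S94A instead yields W − M, or w/m on the linear scale. This equals w only if m = 1. Losing TEAD binding does not guarantee that: S94A can raise T antigen, making m greater than 1.
5. The required knockdown is 1 − w, or 1 − 2^W. Expect w to be near one half for RNA. If m were hypothetically 2, w/m would be one quarter, and the lab would aim for 75% knockdown when 50% was right. Arrest at that excessive depth could wrongly suggest that large T loss explains everything.
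6. Estimate W and M separately across biological replicates, with two-sided tests. Negative W with zero or positive M supports TEAD dependence, provided only wild-type induces CCN1. Similar shifts suggest stress or TEAD independence. The mutant's increase is documented in few lines, so m must be measured locally.
7. Check that RNA and protein agree, then tune the shRNA to the protein value of 1 − 2^W and compare EdU incorporation with a nontargeting control.

The complementary test restores large T constitutively during YAP1 induction, with levels verified by blot and an RB1-binding-defective version as a control. Expect partial rescue that needs RB1 binding, so a correctly matched knockdown may reproduce only part of the arrest.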